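The shaded side of a mouse ear loses deep pigment when the other side is repeatedly given ultraviolet B. Nobody knows why. I would have used that side as my control, and overestimated how much the exposed side darkened.

I also read about pull-downs, where a bait protein on beads catches a partner. Binding can help the bait survive harsh washes, so partner per recovered bait understates a mutant's defect. In each case the supposed benchmark is taking part in the experiment.

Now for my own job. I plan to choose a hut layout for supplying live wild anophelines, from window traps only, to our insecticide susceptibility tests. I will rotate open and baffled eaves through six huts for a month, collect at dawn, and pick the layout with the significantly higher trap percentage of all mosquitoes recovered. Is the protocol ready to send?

My benchmark is exposed to the treatment too, and if it sinks, my score rises for free. The room catch is my shaded side, or my lost bait. Baffles might let fewer mosquitoes in, leaving me with a winning layout that supplies no more specimens, or fewer. Rotation and significance won't tell me which has happened.

So it isn't ready. A larger trap share can come entirely from a smaller room catch, and I can't read it as diversion. Other labs' findings go both ways, which means checking here. I will make trap catch per hut-night the primary outcome, put room and total counts beside it, and estimate baffled-to-open ratios with intervals, allowing for hut, sleeper and date. I will credit baffles with a better supply only if the trap count itself rises.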